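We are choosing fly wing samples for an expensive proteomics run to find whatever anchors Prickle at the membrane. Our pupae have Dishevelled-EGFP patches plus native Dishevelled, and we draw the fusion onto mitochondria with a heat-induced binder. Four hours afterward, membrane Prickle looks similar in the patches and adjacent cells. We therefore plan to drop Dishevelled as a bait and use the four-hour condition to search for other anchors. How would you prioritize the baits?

A shortlist drawn up now could exclude the very anchor you want. Pulling away tagged Dishevelled can break complexes even with native protein present, yet freed Prickle can return within an hour. Adjacent cells may also lose it, hiding the contrast. Checking a null will not settle this, since Prickle can remain junctional there.

Keep Dishevelled as a bait. First fix wings immediately after induction and at hourly intervals. Plot cytoplasmic Prickle by cell row, separately for proximal and distal sides, against distant baseline cells. Then schedule proteomics around any release you find.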